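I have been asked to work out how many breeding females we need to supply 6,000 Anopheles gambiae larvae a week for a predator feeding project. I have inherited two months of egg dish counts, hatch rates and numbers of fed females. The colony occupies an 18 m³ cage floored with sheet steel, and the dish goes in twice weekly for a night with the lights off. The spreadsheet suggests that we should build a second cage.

My estimate hangs on eggs collected per female, and I doubt that figure yet. On dark nights in a cage this large, females often lay on reflective metal. If ours do, I could be ordering a cage to replace eggs that we mop away.

I will fix collection first. The dish goes beside the resting shelter before dusk, with a faint, cool lamp pointing at it for the entire night. I need a socket independent of the room timer, and I should keep the beam off the steel.

I cannot simply correct the old counts, because the loss is unknown and support for the lamp comes from one facility. I will alternate nights with and without it, scaling egg counts from freshly cleaned floor squares to the full floor. Then I will keep the lowest brightness at which dish/(dish + floor) is high.

With two collections weekly, the fed females needed per collection equal 3,000 divided by the product of dish eggs per fed female and hatch fraction. The second cage can wait for those new figures.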